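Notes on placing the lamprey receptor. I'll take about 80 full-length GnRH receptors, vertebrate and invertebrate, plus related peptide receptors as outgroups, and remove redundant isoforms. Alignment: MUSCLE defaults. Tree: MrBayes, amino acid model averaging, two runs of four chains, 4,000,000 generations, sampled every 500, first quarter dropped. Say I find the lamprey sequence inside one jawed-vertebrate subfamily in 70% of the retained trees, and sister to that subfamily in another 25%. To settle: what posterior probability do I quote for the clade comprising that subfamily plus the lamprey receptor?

Your two placements are mutually exclusive, and both can contain the clade you care about. Whether the lamprey receptor branches within the subfamily or immediately outside it, one branch separates those sequences from everything else. A clade's posterior probability is the fraction of trees containing that branch, regardless of the arrangement within it, so the frequencies add.

That assumes "inside" means the group holds the whole subfamily, the lamprey receptor and nothing else. If another sequence sometimes intruded, or a divergent member wandered out, those trees wouldn't count. You describe an intact subfamily with one sequence shifting position, so I see little reason to expect this, and the bipartition table from sumt gives the exact frequency anyway.

The other question is whether the frequencies still reflect the starting trees. Model averaging over 80 proteins can mix slowly, and if the two runs were stuck on different topologies, pooling them would mean little. However, four million generations with heated chains and a million discarded is a reasonable allowance at this size. Your total is also insensitive to poor mixing between the nested and sister positions, since both count. To matter, the chains would have to miss or misweight a substantial alternative elsewhere in the tree, and a pooled 95% already means that each run finds the clade at least 90% of the time. I would expect the number to hold, with the usual confirmation from stable likelihood traces and an average standard deviation of split frequencies near or below 0.01.

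Quote a posterior probability of 0.95 for the subfamily plus the lamprey receptor, corresponding to about 11,400 of your 12,000 retained trees, conditional on your alignment and models. The 0.70 applies only to the narrower claim that the lamprey receptor is nested within the subfamily.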